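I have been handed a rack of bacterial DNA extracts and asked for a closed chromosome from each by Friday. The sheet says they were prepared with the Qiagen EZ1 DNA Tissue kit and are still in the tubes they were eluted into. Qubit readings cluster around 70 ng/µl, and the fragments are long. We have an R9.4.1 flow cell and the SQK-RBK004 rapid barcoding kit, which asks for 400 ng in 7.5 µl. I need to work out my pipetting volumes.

I will cap each eluate at 2 µl and add 5.5 µl of nuclease-free water. Dividing 400 by 70 would have me pipette 5.7 µl, but all that EZ1 buffer would enter the transposase reaction, and more than 2 µl reportedly inhibits library preparation. Sodium azide is the suspect.

Can I afford the shortfall? Two microlitres gives me 140 ng, and about 125 ng can still close a bacterial chromosome, so I can skip cleanup. A low A260/230 would not change my mind, because the buffer itself lowers it. Only if a tube falls far below that mass will I use 1× AMPure beads, elute in about 20 µl of water, requantify and recalculate with up to 7.5 µl allowed.

I will aim for at least 50× coverage per barcode. If reads are scarce, I should suspect carryover before adding DNA. The evidence for the limit is thin, so if barcodes are spare I will run one extract at several volumes beside a bead-cleaned portion.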